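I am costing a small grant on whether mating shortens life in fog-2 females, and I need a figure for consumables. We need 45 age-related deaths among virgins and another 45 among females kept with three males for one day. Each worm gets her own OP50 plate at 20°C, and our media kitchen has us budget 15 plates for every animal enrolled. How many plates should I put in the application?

The usual costing adds about a tenth for exclusions, giving 100 worms and 1,500 plates, but that margin comes from self-fertile hermaphrodites. It would probably buy you just under half the deaths you need.

More than half of never-mated females can be lost when the intestine pushes out through the vulva. Very few, around one in a hundred, dry out on the wall. A short mating all but ends the ruptures, yet roughly half of the mothers then die with progeny hatched inside them. Budget on 40–45% of each group dying of age.

At 0.40, 45 deaths require 113 females per group, so request 2 × 113 × 15, or about 3,400 plates. If you cannot top up later, assume one-third retention and request about 4,050. List plates for failed crosses separately.

Include money for a pilot that continues until all animals have died, with every exclusion assigned a day and cause. The evidence for these rates is narrow and other laboratories' findings vary, so confirm your retention before placing the main order.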